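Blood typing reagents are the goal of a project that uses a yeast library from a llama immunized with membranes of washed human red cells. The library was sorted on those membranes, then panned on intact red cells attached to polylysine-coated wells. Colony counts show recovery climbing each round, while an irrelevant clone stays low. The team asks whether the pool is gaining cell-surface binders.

Recovery, meaning yeast recovered divided by yeast applied, adds up as R = S + M + B, for surface binding, extracellular matrix binding, and background. The irrelevant clone estimates B, leaving S + M. When tissue membranes enrich matrix binders and a monolayer deposits matrix, M can dominate, and every round needs subtraction on that matrix. Washed red cells neither carry nor deposit matrix, so M ≈ 0 and S ≈ R − B. The usual reading holds. Pick clones and confirm them as soluble proteins on intact red cells.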